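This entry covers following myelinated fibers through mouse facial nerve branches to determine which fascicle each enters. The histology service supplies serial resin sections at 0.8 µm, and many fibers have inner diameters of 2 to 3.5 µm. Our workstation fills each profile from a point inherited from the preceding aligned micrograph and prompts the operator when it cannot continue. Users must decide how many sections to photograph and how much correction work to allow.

1. Measure inner areas on one section and calculate d = 2√(area/π). Fibers below about 4 µm cause most stops, because slight wandering or misalignment puts their seeds outside them.
2. If these fibers are common, photograph and trace every section, even for routes alone. This choice matters most. Wider spacing increases failures per image faster than it removes images.
3. Do not approve larger gaps by comparing tilt displacement with radius. That treats irregular fibers as straight tubes and overstates the margin.
4. If microscope time is scarce, first trace one short length at full, half and one-third sampling. Use identical axons, including a representative share of the smallest. Compare total stops, since these reflect the whole job.
5. Budget corrections as axons × images × the stop rate at the chosen spacing. Without a pilot, multiply the 0.8 µm total by 1.35 for alternate sections or 1.45 for every third. These factors have limited support and describe interruptions rather than hours.
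6. Inspect finished traces for jumps and abrupt area changes, because some errors raise no prompt.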